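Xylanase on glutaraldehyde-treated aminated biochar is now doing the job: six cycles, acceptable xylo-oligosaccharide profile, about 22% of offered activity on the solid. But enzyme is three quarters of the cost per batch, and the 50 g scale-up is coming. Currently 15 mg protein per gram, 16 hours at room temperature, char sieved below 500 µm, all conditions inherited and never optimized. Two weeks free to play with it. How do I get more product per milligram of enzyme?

My best bet is to cut the loading to about 5 mg/g and use finer char. Xylan is too large to reach much of the pore space, so enzyme that is buried or crowded contributes little.

First find the missing 78%. Assay the starting solution, supernatant, washes and solid, alongside enzyme held for 16 hours without char. Activity left in the supernatant means the carrier is full, so offer less or reuse that liquid on fresh char. Activity lost in the control calls for shorter, colder coupling. If the enzyme binds but shows little activity, gently crush a sample. A jump points to diffusion, while no change suggests damage during coupling.

In week one, use 0.2 g portions in duplicate to compare 2, 5, 10 and 15 mg/g on the present char and a roughly 75 to 200 µm cut, ground before amination. Sample the supernatants at 1, 2, 4 and 16 hours, and stop future couplings when uptake levels off. If damage is the problem, try 2 to 4 hours at 4 °C and halve the glutaraldehyde, washing it out thoroughly before adding enzyme. Should that fail, bare hydrophobic char may be unfolding the enzyme, as lignin can. That is uncertain for char, so compare a portion given denser amination or a hydrophilic polyethyleneimine coat before activation. Rank conditions by oligosaccharide made per milligram offered, using the real substrate, and check that the extra char needed still stirs and filters.

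In week two, take the best two through repeated cycles beside the current recipe. Reuse could be an equally large gain, since going from six cycles to ten at similar output cuts enzyme cost per batch by 40%. Lengthen the later cycles to reach the same conversion, try running 5 °C cooler if activity fades, and watch that xylose does not rise. Weigh the recovered solid too, because lost fines look just like inactivation.

Confirm the winner at 5 g before committing 50 g. If nothing improves, compare against a single use of free enzyme at a low dose, since 22% over six cycles is at best only about 1.3 uses of the original activity.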